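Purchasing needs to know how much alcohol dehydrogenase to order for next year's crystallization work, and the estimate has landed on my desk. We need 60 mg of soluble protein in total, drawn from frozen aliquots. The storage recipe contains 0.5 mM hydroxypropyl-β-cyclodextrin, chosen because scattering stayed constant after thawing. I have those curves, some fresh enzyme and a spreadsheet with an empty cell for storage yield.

Such curves arise mostly from the largest particles left by freezing, so constant scattering could mean stalled aggregates holding most of our enzyme. This dose helps some proteins and barely rescues others. Neither curve nor recipe fills my cell.

I'll freeze, thaw and ultracentrifuge a sample, then divide its supernatant absorbance A by the never-frozen value A₀. The order is 60 mg divided by A/A₀, so losing half doubles it. If loss is substantial, I'll first test cyclodextrin and sorbitol through tens of millimolar or beyond, and budget for whichever recipe eliminates it.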